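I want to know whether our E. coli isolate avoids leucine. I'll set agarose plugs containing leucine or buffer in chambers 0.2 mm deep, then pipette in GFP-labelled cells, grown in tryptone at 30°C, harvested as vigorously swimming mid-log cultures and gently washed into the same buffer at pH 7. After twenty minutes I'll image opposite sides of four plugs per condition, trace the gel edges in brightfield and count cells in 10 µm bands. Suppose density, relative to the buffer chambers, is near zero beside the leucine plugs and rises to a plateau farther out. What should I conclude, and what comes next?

An empty zone means that cells either left, never arrived or are there but invisible. Invisibility seems unlikely, since leucine does not quench GFP and, as a zwitterion, should barely shift a buffer at pH 7. A misplaced gel edge could make agarose look like empty liquid, but I am tracing it in brightfield. Flow during pipetting could leave a bare wake, but that should be lopsided and appear around the buffer plugs too, as should any loss of cells into or under the gel.

Could leucine simply harm the cells? Swimmers that slowed or stopped would collect near the plug and remain fluorescent, giving the opposite pattern, and lysis by leucine within twenty minutes is implausible. Faster swimming could thin them locally, but already vigorous cells could hardly accelerate enough to bring the density near zero. Growth in buffer is far too slow to create the contrast.

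The leucine itself should diffuse roughly a millimetre in this time, so a gradient will still be there when I image. E. coli does not ordinarily use it as fuel, which makes a local oxygen shortage or a repellent waste product unlikely. Displaced cells might form a ring, but they can also spread into the much larger surrounding area, so a plain plateau does not worry me.

If the profile holds across the four plugs, each counted as one replicate, I will conclude with good confidence that this isolate avoids leucine at the loading tested, most likely by negative chemotaxis. That does not identify the receptor or a threshold, since the cells experience less leucine than I put in the plug. I will run the assay as planned, then use the same setup with a dilution series to see how the zone shrinks and where avoidance disappears.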